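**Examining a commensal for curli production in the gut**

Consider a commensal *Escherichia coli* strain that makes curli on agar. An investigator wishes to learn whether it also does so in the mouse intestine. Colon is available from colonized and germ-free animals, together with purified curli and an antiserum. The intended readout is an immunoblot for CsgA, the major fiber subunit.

Curli must be depolymerized before their subunits can enter a gel. One formic acid treatment suffices for purified fibers, but leaves signal in the well with *Salmonella* Typhimurium-infected mouse colon, so a missing monomer can mislead. Whether *E. coli* samples behave similarly is not established.

Start with three rounds of 90% formic acid, freezing and lyophilization, and transfer the wells. Compare one round against three on a single blot, using equal portions of a powder expected to contain curli. Record blanks as "CsgA not detected." If three rounds strengthen the subunit bands, reject the single treatment.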